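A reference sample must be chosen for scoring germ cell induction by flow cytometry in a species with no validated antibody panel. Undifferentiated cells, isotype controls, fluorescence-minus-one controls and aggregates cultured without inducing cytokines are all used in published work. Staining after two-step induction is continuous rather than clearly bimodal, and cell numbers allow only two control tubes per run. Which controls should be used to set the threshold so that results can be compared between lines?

Use a fluorescence-minus-one (FMO) control of induced cells, omitting the least well resolved marker, and fully stained undifferentiated cells of the same line. The FMO sets that marker's threshold above spillover and autofluorescence, and the undifferentiated cells set it for a marker they lack. They often express EPCAM, ITGA6 and alkaline phosphatase, so if they carry both your markers, spend that tube on the second FMO. Isotypes rarely match the background of the real antibody.

Don't set the threshold on aggregates cultured without cytokines. If preinduction contains BMP4 and a WNT agonist, some lines may need no further BMP4 and can even induce best without it. Gating on those aggregates would then exclude real germ cells, by a different amount in each line. How widely this applies is uncertain, so score them as an experimental condition when cells allow. After a BMP-free preinduction, they are a reasonable negative once checked for germline markers.

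Apply one rule to every line, such as thresholds admitting 0.5% of live, single control cells, rather than identical coordinates. Keep antibody lots, staining concentrations, dissociation and instrument settings constant, and compensate with beads to save cells. Because staining is continuous, report the shift in median fluorescence too, and check that the ranking of lines holds at 0.1% and 1%.

If one line's cytokine-free aggregates contain a distinct positive population, suspect real induction or residual pluripotent cells. Staining for SOX17, TFAP2C and SOX2 helps distinguish them. A BMP inhibitor added at aggregation may miss cells already specified.

Neither control proves identity, so sort the bright, intermediate and negative fractions once, ideally for each line, and test PRDM1, TFAP2C and NANOS3 by qPCR. If only the brightest cells are germline, tighten the rule for all lines.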